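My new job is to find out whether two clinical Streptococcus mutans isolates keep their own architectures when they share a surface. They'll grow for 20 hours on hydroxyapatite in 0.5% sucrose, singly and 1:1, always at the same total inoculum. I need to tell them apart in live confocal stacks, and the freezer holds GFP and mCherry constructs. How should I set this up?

Extra starting cells could make a mixture look thicker, but the fixed total inoculum takes care of that.

To see who is who, though, I must alter each partner, and alter them differently. Whenever the means of identification differs between groups, its side effects can pass for properties of the groups. Suppose one isolate naturally spreads as a lawn and the other forms mounds. If my construct pushes the first into mounds, I'll call them alike and lose the very contrast I'm meant to follow.

An mCherry construct can do that to one clinical S. mutans isolate without changing another. The evidence is only qualitative, and nobody knows whether the protein itself is responsible. Similar growth, plate counts or crystal violet readings wouldn't reassure me, since none records shape.

I'll therefore build a green and a red version of each isolate before assigning colors. All four will grow singly beside both unlabeled parents, in three independent experiments, with a shared counterstain in a separate channel and five stacks per disc. Any version that consistently differs from its parent in form, coverage or thickness by more than replicates do is out. If red alters just one isolate, that isolate goes into the mixture green, provided its green version passes.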